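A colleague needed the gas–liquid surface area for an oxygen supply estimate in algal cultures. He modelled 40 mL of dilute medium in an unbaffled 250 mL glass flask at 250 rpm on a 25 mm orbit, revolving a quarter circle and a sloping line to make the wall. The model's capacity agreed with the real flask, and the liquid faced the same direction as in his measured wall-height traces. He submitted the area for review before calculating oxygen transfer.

The area should wait until the wall is corrected. The quarter circle and sloping line form a slight corner that the glass does not have. Capacity and overall liquid position can both look right while that corner lowers the crest and tail by up to some 15 mm and adds a spurious shoulder, probably by disturbing the flow across it. An area taken from that shape is unreliable.

1. Rebuild the profile, which should remove most of the height error. From the maximum inner radius R, corner radius r and wall angle α from vertical, draw an arc of 90° + α. Start the line at height r(1 + sin α) and radius R − r(1 − cos α).
2. Run a volume-of-fluid calculation with k-ω SST turbulence and wall cells of about 140 µm. Apply a rotating horizontal acceleration of (2πn)²d₀/2, with n in revolutions per second and d₀ the orbit diameter.
3. Plot the height of liquid fraction 0.5 against angle from the centrifugal force, at 0.05 to 1 mm from the wall. A nearly level trace is film, so go inward until the bulk outline stops changing.
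4. Assess the leading edge, crest and tail individually against the measurements. The crest may remain up to 3 mm low. The tail is least certain, but a shoulder at the junction calls for another look at the wall. Tuning contact angle or surface tension will achieve little, and the thin water film need not be resolved.
5. Compare integrated viscous plus turbulent dissipation with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Use SI units, with d = 2R, fill volume V, density ρ, viscosity η and Re = ρnd²/η.

Then recalculate the area. Its error cannot be inferred from the height error alone, so compare the two versions directly. These checks support the liquid's shape, and the oxygen transfer estimate will still need its own validation.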